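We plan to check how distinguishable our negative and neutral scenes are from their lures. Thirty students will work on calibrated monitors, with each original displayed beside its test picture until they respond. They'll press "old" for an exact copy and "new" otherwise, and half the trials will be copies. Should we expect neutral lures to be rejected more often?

A single response counted as success can hide two processes, and then the category rich in the unwanted one rises unfairly. Searches for excitatory synapses suffer this way, because their scores reward a neuron for predicting its neighbour's silence as well as its firing. In memory tests, lures get rejected when the original fails to come to mind, which can favour neutral scenes even when separately scored "similar" answers favour emotional ones.

That route requires an original that has to be retrieved. Yours is on the screen throughout, so there's no reason to expect a neutral advantage from forgetting. Rejections should follow how visible the alterations are, and either category could lead.

Keep your two keys. For each category, subtract the "new" rate for copies from the "new" rate for lures, and read the result as perceptual distinguishability.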